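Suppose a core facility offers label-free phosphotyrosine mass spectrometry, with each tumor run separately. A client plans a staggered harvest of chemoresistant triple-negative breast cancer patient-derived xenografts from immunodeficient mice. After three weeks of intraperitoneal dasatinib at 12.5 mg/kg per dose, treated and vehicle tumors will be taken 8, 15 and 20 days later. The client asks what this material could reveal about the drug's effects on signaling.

**1. What would a hasty assessment get wrong?**

It would declare all three harvests too late for such a short-lived drug and recommend new animals. In fact, Src family kinases, their substrates, DDR1 and ephrin receptors remain less phosphorylated in these models for one to three weeks after this course. The difference is in the tissue, so it does not depend on using labeled peptides. Sending the samples for bulk RNA sequencing instead would also be a mistake, as the models share no universally responsive gene at this stage.

**2. How should the facility process and compare the samples?**

Flash-freeze three to five tumors per arm for each model and harvest, recording size and time since dosing. Digest equal amounts of protein, capture peptides with phosphotyrosine antibodies, and enrich further by metal affinity. Run the samples in randomized order. Also run each immunoprecipitation supernatant, and use its median peptide intensity to correct that sample's loading.

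Express each site as log2(corrected intensity / mean corrected vehicle intensity), using controls from the same model and harvest. Test treated against vehicle and adjust by the Benjamini–Hochberg procedure. Look for a concerted fall across Src family kinases, their substrates and the other dasatinib targets. Finally, submit the decreased phosphoproteins to kinase enrichment to judge how well they fit the drug.

**3. If a tumor were to regrow during dosing, should it be left out?**

No. Such tumors also have reduced target phosphorylation, which is why a low signal cannot be read as control of growth. As with any of these samples, calling the reduction continued inhibition would require accounting for size, protein levels and cellular makeup. The facility should accept all three harvests, regrowing tumors included, and profile them beside their controls before the client treats another cohort.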